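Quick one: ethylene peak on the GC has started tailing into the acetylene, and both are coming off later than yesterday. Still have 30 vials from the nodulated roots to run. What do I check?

Your carrier flow has most likely dropped, and a leaking septum is the usual cause after many injections. Check in this order:

- Replace the septum with the inlet cooled, and check the needle for burrs.
- Check cylinder pressure and measure the flow. If it's still low, test the column fittings for leaks.
- If flow is normal, confirm the oven temperature, since a cooler column delays both peaks.
- If tailing persists, bake out moisture and contaminants for an hour or two with carrier flowing, below the column's limit (only 190 °C for Porapak N).

Hold the samples until an ethylene and acetylene mix separates cleanly, then recalibrate. If the vials still contain roots, transfer headspace to evacuated vials now and note the times, because they're still making ethylene.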